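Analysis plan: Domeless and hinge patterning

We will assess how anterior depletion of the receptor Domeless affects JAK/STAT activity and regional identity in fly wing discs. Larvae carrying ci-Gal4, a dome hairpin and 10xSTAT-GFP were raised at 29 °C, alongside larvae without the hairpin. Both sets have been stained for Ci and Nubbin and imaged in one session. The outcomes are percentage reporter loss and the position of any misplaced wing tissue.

A quick anterior-to-posterior ratio would overstate reporter loss and conceal a posterior gain. The pathway normally limits expression of its ligand Unpaired, so receptor-depleted cells overproduce it and stimulate the untargeted compartment.

The primary analysis will therefore treat both compartments as affected. For each, relative activity will equal mean background-subtracted GFP divided by the mean for that compartment in larvae without the hairpin. We predict an anterior decrease and a posterior increase. We specify no effect size, because none is established.

Ectopic Nubbin will be scored on both sides of the boundary, and further discs will be examined for loss of the notum marker mirror. Posterior fate changes will be considered possible consequences of excess signalling.

Conclusions about local requirements will rest on an additional cross expressing Domeless without its intracellular domain. This receptor traps Unpaired and avoids overstimulating neighbours, although it may inhibit less strongly. We will also combine it with a hairpin against the deleted region. Disappearance of ectopic wings would support escaping ligand as their cause.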